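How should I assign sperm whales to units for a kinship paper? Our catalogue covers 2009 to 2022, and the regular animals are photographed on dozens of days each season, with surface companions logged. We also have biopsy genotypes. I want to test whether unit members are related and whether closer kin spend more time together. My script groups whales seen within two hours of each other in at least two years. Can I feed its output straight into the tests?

Treat that output as provisional, and keep the genotypes out of it until you have inspected the years individually. Your script can add a connection but can never remove one. Across fourteen seasons, it may fuse units that were slowly merging, which can depress within-unit relatedness. It may also hide matrilines that often separate, which can strengthen the correlation between kinship and association. Neither need leave a telltale single bridge.

**Settle membership first.** Within each provisional unit, compute a half-weight index for every pair in every well-covered year. It is 2x/(a+b), where a and b are the days each animal was identified and x is the days they were in one coordinated surface cluster, within about 40 metres. Run eigenvector-based modularity on each year's matrix. Above roughly 0.3, suspect real subdivision, but distrust individual assignments whose eigenvector values lie between -0.1 and 0.1.

Now list, year by year, how many days those subsets were together and apart. A lasting shift from separate lives to nearly continuous company is a merger, so **keep the original units distinct and report its timing**. Ups and downs indicate one unit with modules, which you should label.

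**Then test kinship.** Compare relatedness with shared membership using matrix permutation. For your second question, take only units with every adult female genotyped. Divide each pair's periods in the same cluster by the periods in which both were identified, entering a missing value if there were none. Remove each dependent calf's pairing with its mother, keeping its other pairings. Permute using both daily and two-hour periods, expecting little power from a handful of whales. Compare modules with genetic mother-offspring clusters to see whether separate matrilines explain a correlation, and rerun any between-unit test without merging pairs.

Nobody has validated a boundary between merger and fluctuation, and documented examples are few, so report pooled and split results. Sparse seasons cannot show that a unit was cohesive.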